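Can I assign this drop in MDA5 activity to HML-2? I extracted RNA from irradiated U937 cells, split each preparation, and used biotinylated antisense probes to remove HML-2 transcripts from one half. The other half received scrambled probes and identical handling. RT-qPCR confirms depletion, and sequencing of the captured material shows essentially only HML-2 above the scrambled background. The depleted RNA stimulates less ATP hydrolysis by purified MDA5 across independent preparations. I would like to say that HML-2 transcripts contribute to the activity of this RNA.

Yes, that reading is sound.

Attribution gets harder when you knock down an endogenous retrovirus family in living cells. Families with no match to the silencing reagent can then fall too. One possible, unproven reason is that losing some double-stranded RNA weakens interferon or NF-κB signaling, which would otherwise sustain their promoters. In that kind of experiment, you should measure several other expressed families before giving your target the credit.

You did the depletion after extraction. Both halves began with the same transcripts, and neither the capture tube nor the enzyme assay contains anything that could signal to a promoter or transcribe a gene. Your sequencing also covers the ordinary concern that the probes pulled out something else.

Go ahead with the paired comparison. Subtract the no-RNA rate from each reading, divide the depleted rate by its matched scrambled rate, and report that ratio with a confidence interval across preparations. Make sure the assay is within its linear range. You can then say that HML-2 transcripts contribute to MDA5 stimulation by this RNA in vitro.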